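Mosaic labelling in flies is meant to light up a few genetically distinct cells while a repressor keeps the others dark. With one common eye driver, though, the larval optic nerve shines anyway. Nobody knows why. Trust the repressor completely, and you'll take that nerve for a mutant axon overshooting its target. What escapes silencing gets counted as the thing under study.

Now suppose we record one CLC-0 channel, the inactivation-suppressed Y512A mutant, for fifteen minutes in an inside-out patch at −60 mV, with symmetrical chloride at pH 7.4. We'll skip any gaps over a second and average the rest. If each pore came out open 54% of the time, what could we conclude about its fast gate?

We're trusting a mutation as the fly worker trusts the repressor, although only the logic is shared. Our stray nerve would be a slow-gate closure, which gives the same zero current as two shut fast gates. So our figure would be low. If such closures took a tenth of the time, the truth would be 60%.

And we know that Y512A, in these conditions, inactivates roughly every second, sometimes for under 200 ms. You can recognise a nerve by its anatomy, but these events blend in, so you need a numerical rule. Fit the fast zero-current time constant, about 10 ms, and multiply by five. Cut every longer zero-current event, subtract it from the total time too, and then recalculate.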